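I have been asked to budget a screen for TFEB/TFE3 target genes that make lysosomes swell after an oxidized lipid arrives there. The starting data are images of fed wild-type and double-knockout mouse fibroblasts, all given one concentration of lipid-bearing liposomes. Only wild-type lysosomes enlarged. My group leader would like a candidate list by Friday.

This screen presumes that the lipid got in. Yet these knockouts can accumulate less dextran even when fed, and no detectable liposomal cholesterol, so I could be chasing failed delivery. Reports conflict, so I must check our lines.

First I'll titrate the liposomes, going higher in knockouts, and measure lipid per milligram of protein in washed cells, minus vehicle. Then I'll repeat the imaging at concentrations giving equal internal loads. If protection persists, the screen has a basis. If it vanishes, I'll propose studying uptake. If loads never overlap, the premise stays unresolved.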